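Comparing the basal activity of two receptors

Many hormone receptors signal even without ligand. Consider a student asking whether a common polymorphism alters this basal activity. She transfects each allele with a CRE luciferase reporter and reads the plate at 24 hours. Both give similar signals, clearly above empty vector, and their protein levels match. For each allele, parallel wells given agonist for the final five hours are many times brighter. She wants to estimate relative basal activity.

The agonist wells are the informative detail. With the same plasmid dose and harvest time, cells carrying either allele can produce far more light than they do at rest. The basal readings therefore lie well below the upper limit of the pathway and reporter.

That limit causes trouble when two overexpressed proteins are active enough to saturate the response. The weaker then catches up with the stronger, and an earlier harvest or a lower dose is needed to separate them. Here a more active allele had ample room to give a higher signal, so the ordinary 24-hour analysis is appropriate.

The student should divide the untreated signal for each allele by the untreated empty-vector signal from the same plate. She then divides the polymorphic allele's induction by that of the reference allele and summarizes this ratio across independent transfections with a confidence interval. Since protein abundance matches, a narrow interval around one supports similar basal activity. Her report should state the cell line, reporter, dose and time to which that conclusion applies.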